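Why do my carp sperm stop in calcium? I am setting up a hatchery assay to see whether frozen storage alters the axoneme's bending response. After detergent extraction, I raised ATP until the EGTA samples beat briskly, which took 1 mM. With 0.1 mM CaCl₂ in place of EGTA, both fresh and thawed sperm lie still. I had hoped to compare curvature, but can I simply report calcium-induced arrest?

What stands out is that you chose ATP by speed, with calcium absent. In demembranated zebrafish sperm, ATP accelerates the cells that beat while reducing how many do, and at pCa 4 even 150–200 µM can stop them all. Moving EGTA controls therefore do not show that your recipe suits calcium. That threshold rests on little evidence and may not transfer to carp, as plenty of species reactivate at millimolar levels.

Test lower ATP before claiming arrest. Split fresh extracted sperm among 50, 100, 150 and 200 µM ATP, plus your present 1 mM, with and without calcium. Keep 50 µM ADP in every tube to limit frequency variation. Tally the percentage beating independently of beat rate.

If movement returns at lower ATP, the arrest depended on the combination. Select the concentration yielding the most regular beaters in calcium and apply it to all fresh and thawed samples. You can then measure asymmetry as the absolute slope of tangent angle against arc length, pooled over at least five frames of a cycle, and report the percentage beating beside it.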